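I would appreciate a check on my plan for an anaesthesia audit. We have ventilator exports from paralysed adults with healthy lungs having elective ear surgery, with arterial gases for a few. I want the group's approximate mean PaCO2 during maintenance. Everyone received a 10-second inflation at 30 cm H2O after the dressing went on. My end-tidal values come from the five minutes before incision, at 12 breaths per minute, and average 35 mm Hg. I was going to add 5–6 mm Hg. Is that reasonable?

Yes, add the usual 5–6 and report an estimated mean PaCO2 of about 40–41 mm Hg.

That addition becomes wrong when the value comes from the first long exhalation after a prolonged inspiratory hold or sustained inflation. Such a breath has lost the average gap and tends to read slightly above arterial, so correcting it would overestimate PaCO2. Your readings precede incision, and the inflation came after surgery. They are ordinary breaths with the ordinary gap.

1. Confirm that ventilator settings and circulation were steady during each five-minute window. A sudden fall in cardiac output, for example, can lower exhaled CO2 and widen the gradient.
2. Review the waveforms where available. Exclude periods with leaks, breathing efforts or no clear plateau, because these can make the values unreliable.
3. Average the acceptable readings within each patient, then average across patients, so that everyone carries equal weight.
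4. Add 5–6 mm Hg to that mean. Report the measured value alongside the estimate, and state the offset that you assumed.
5. Match any arterial gases taken during steady ventilation to simultaneous end-tidal readings. Calculate arterial minus end-tidal PCO2, then the mean difference ±1.96 standard deviations, allowing for multiple samples from one person. The mean tests your offset, while the spread shows how far individuals depart from it. With only a few pairs, both will be rough.
6. Check whether the patients who had blood taken resemble the rest, since sampling may have been prompted by a clinical concern.

Present the result as a group estimate. A constant offset leaves individual scatter unchanged and can understate PaCO2 in hypercapnia, so it cannot establish that every patient was within range. For an approximate average in adults with healthy lungs under routine anaesthesia, your planned calculation is appropriate.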